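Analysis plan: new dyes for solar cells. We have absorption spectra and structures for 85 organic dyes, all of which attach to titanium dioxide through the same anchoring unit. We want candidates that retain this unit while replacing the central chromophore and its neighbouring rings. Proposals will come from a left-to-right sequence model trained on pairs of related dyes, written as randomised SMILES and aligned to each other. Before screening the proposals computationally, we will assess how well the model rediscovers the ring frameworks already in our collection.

The main design choice is to begin each input with the fragment that must survive, which here is the anchor. Aligned pairs tend to share their first tokens, and this probably teaches the model to preserve an opening and alter what follows. Default canonical strings or random starting atoms would often leave the anchor late in the string, where it is exposed to editing.

1. We will express the anchor as a substructure query and locate its atoms in every dye.
2. We will generate many atom permutations with RDKit's RenumberAtoms, writing each with canonical=False.
3. We will compare the matched atoms with _smilesAtomOutputOrder and retain one string per dye that lists the anchor first. If branching always interrupts it, we will take the earliest completion. Setting the root alone would allow the traversal to leave the anchor unfinished.
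4. We will preload the decoder with the opening anchor tokens, after confirming that they contain no chromophore atoms and leave the attachment position open. This needs no retraining and is expected to add less than the reordering does.
5. We will draw 5,000 outputs per dye by multinomial sampling at temperature 1.2, abandoning partial strings that cannot become valid.
6. We will extract Bemis–Murcko scaffolds. Recall for a dye will be the number of distinct known scaffolds recovered divided by the number known, with its own scaffold removed from both counts. Mean recall and pooled recovery will be reported separately.

Support for this approach is narrow, and its benefit for dyes needs checking. A small pilot will therefore run canonical, randomly rooted, anchor-first and forced-prefix inputs under both sampling and beam search at the full output budget. We will adopt the new ordering if anchor retention and recall both improve.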